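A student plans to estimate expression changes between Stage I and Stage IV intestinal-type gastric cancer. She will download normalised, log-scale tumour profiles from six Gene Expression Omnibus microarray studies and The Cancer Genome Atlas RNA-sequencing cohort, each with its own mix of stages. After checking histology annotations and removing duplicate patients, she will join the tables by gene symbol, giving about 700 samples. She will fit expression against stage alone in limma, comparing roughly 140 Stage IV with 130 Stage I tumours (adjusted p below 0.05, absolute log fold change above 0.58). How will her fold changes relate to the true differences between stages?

Each value in the merged table reflects both the tumour's biology and the study that measured it. Normalisation within a study does not put different studies on a common scale. Probes differ in affinity, processing methods differ, and log RNA-sequencing values have a different baseline and range from array intensities. The same gene can therefore differ by several log units between datasets for purely technical reasons.

These offsets would cancel if each study supplied the same share of both stage groups, but the stage mixes differ. With stage as the only predictor, each estimate is approximately the true difference plus the difference in average study offset between the groups. As a rough illustration, suppose the sequencing cohort supplies 40% of Stage I and 15% of Stage IV tumours, and a gene reads three log2 units higher there. Its apparent fold change is shifted by −0.75, beyond the 0.58 cutoff without any biological change. Real stage differences within one histological type are mostly modest, so bias of this size can match or exceed them.

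The adjusted p value offers no protection, because the bias is systematic and does not shrink with more samples. Unmodelled study differences also inflate the residual variance, hiding some real effects. Checking histology and removing duplicates addresses neither problem, and quantile normalising the merged table would leave gene-specific offsets.

Her fold changes will therefore mix stage effects with study effects, and may be inflated, diminished or reversed, gene by gene. Many of the hits are likely to reflect which cohorts supplied each stage. She should tabulate stage by study and include study in the limma model or, preferably given the different platforms, estimate Stage IV versus Stage I within each study and combine those estimates. Only studies containing both stages directly inform that contrast, and credible genes should change consistently across them.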